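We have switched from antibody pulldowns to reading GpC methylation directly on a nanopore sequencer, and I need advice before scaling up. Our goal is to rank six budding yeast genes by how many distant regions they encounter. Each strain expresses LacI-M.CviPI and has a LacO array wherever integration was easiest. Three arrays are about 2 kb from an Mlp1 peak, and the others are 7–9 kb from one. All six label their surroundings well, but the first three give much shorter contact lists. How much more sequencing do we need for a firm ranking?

Spend the effort on three new strains first. Your ranking currently tracks distance from nuclear pore attachment sites. At about 2 kb, expect several-fold to more than tenfold fewer distant contacts than at 6–9 kb, probably because a tightly tethered array sweeps a smaller volume. The marks are deposited in the living cell, so a different sequencer or deeper coverage cannot recover encounters that never occurred. Good labeling of the surroundings is expected at either distance.

1. Relocate the three close arrays to 7–9 kb from their anchors. Inspect the Mlp1 track upstream and downstream of each new site to make sure no other peak is nearer.
2. Verify that every strain has 256 repeats, since the spacing guidance is untested for other array lengths.
3. Give all strains about two hours of weak induction, titrated for the best local signal over an enzyme-only control. Include the old close strains in this run.
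4. Sequence to similar coverage and summarize methylation by nucleosome-depleted region, which avoids the dilution caused by fixed bins.
5. Test replicate cultures for gains over the control at adjusted P below 0.05. The usual log2 fold change cutoff of 0.7 applies to pulldown counts, so calibrate a cutoff for methylated fractions by reading one strain and its control both ways.
6. Count gains on other chromosomes or over 30 kb away. Rank only the six similarly spaced arrays, and show each anchor distance.
7. Check the partners for Mlp1 enrichment relative to all nucleosome-depleted regions, and validate some by targeted 3C. An MLP1 MLP2 double deletion will test whether they depend on pores.

The evidence for the exact spacing is thin, and insertion context may contribute, so compare old and new strains gene by gene. A list that expands after relocation points to placement. One that stays short gives you much better grounds for ranking that gene low.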